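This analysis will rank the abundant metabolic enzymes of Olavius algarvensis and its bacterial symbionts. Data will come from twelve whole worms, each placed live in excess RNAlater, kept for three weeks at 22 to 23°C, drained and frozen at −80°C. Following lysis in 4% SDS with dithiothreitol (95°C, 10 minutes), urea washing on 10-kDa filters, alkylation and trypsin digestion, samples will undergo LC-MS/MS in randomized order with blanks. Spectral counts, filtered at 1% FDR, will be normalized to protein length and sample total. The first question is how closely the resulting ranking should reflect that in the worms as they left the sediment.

The ranking should closely match that in the freshly collected worms, within the usual precision of spectral counting.

Three weeks at room temperature raises the question of proteolysis, but to reorder the list, proteases would have to stay active and remove a large share of particular proteins. These worms are only about 0.2 mm thick, with their symbionts just beneath the cuticle, so the concentrated sulfate in RNAlater should reach both partners within roughly minutes, precipitating proteins and arresting metabolism and proteolysis. Abundant enzymes turn over far too slowly to change much in that interval. Hot SDS will then redissolve the proteins while denaturing the proteases. Even an occasionally nicked protein will mostly stay on the 10-kDa filter and yield nearly the same tryptic peptides.

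We will therefore read enzymes that rank consistently high across the twelve worms as the dominant ones in the living animal and its symbionts. Severalfold differences will be treated as meaningful, and neighbors with similar normalized counts as ties.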